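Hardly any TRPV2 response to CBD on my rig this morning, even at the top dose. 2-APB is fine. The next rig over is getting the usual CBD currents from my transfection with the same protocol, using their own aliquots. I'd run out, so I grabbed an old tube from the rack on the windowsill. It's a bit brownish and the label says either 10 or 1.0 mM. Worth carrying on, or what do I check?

Stop using that tube, as it's almost certainly the problem. CBD oxidises in light and air, which fits the brown colour, and if it's 1.0 mM, your doses were also tenfold too low. Your 2-APB response and your neighbours' currents show that the cells and recording are fine.

1. Borrow one of their aliquots, confirm its concentration and make fresh dilutions, preferably in glass.

2. Replace or rinse the CBD reservoirs and lines with ethanol, then plenty of bath solution, and take a new coverslip.

3. Apply your usual top dose, followed by 2-APB. If CBD works on a couple of cells, carry on with the experiment.

4. If it still fails, run their working solution through the line that delivered your 2-APB, after flushing it well. A response there points to your CBD line, so check for a bubble, blockage or misplaced outlet, and swap any soft tubing for PTFE, since CBD sticks to it.

Exclude this morning's CBD data, because you can't recover the true concentration, and flag any 2-APB responses recorded after it, as residual CBD can sensitise the channel. Discard the old tube and make a new DMSO stock in single-use aliquots, kept dark at −20 °C or below. Labelling them "10 mM" or "1 mM", with no trailing decimal, avoids the same ambiguity.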